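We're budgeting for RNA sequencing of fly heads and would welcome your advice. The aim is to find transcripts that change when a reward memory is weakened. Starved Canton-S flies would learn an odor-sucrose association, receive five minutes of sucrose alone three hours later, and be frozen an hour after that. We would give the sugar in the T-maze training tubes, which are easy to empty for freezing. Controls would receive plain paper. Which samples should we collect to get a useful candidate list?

Change the feeding container before paying for libraries. Hungry Canton-S flies keep their learned approach after sucrose in maze tubes, so you would be sequencing fed flies whose response had not weakened. Sucrose in a housing-type agar vial lowers that approach, at times to zero.

Use 25 ml vials with 3 ml of 1% agar and a lining of dried-sucrose paper, with plain-paper vials in parallel. Allow no added odor, as a novel one prevents the effect. After five minutes, move the flies to sugar-free agar until freezing.

Keep your sucrose and plain tube groups as feeding comparisons. For each gene's log expression, estimate (vial sucrose − vial plain) − (tube sucrose − tube plain). Since the relevant difference between containers has yet to be pinned down, treat hits as candidates only. Avoid calling them erasure genes, because a learned neural response persists at your freezing time.

Reserve flies from every batch for odor choice six hours after training. Send the samples once those tests show that controls remember and vial sucrose lowers the score.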